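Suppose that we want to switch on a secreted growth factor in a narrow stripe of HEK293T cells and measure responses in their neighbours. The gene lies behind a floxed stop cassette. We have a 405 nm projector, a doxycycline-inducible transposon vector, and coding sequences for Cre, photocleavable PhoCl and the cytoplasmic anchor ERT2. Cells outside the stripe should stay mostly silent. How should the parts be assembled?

Begin by counting the events that each candidate needs for activation. A restraint that must be removed separately may quieten a switch, but it also adds another chance for release to fail. Two independent steps that each succeed one time in five both succeed one time in twenty-five.

The tempting arrangement, with PhoCl and ERT2 on each end of Cre, makes this demand. In stable, inducible cells it can photoconvert without recombining, so a stripe that secreted nothing might be mistaken for one with unresponsive neighbours. The double cut is only a suspected cause, as the failing construct also has a shortened Cre N-terminus. Yet simply dropping one anchor gives heavy leak.

The solution is to put two anchors behind one cut. Start the fusion with full-length Cre, then add one PhoCl and two ERT2 domains joined by roughly seven glycine-serine residues. Leak rises with expression, so give doxycycline for only 24 hours, titrating from 2-10 nM, and project the stripe soon after washout. Measure recombination at five to six days, and adopt the dose with the best light-to-dark ratio that still switches enough cells.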